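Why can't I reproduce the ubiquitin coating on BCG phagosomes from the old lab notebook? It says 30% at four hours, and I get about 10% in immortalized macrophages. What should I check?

Your 10% may well be right. BCG lacks the ESX-1 secretion system that M. tuberculosis uses to damage phagosomes and expose itself to cytosolic ubiquitination, so low coating is expected. The 30% could be real under other conditions, and I would first suspect a difference in cells or scoring.

1. Check the cells and their activation. Primary macrophages and immortalized lines can behave differently, and interferon gamma priming can increase ubiquitin recruitment. Try low-passage, mycoplasma-free cells with and without overnight priming at about 10 to 20 ng/mL.

2. Compare what was counted. The percentage of infected cells with any positive bacterium can easily be three times the percentage of positive phagosomes. Counting partial coats raises the figure, while including extracellular bacteria lowers it. Rescoring the old images alongside yours, blinded, is the quickest test and costs no reagents.

3. Confirm the strain and inoculum. Make sure the old strain wasn't RD1-complemented BCG. Use a mid-log culture at an OD600 of about 0.5 to 0.8, remove clumps with a slow spin or a 5 µm filter, and match the multiplicity of infection, since clumps and heavy loads can change both recruitment and scoring.

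4. Match the staining. FK2 detects mono- and polyubiquitinated proteins, whereas linkage-specific antibodies see only a subset. Cells treated with 1 mM LLOMe for an hour should show clear ubiquitin puncta. If they don't, replace the antibody or revisit permeabilization.

5. Check when the clock started. Four hours after adding bacteria differs from four hours after washing them off.

For the next run, spin the bacteria on, allow an hour for uptake, wash, and fix primed and unprimed cells at 2, 4, 8 and 24 hours. Stain external bacteria before permeabilizing, and score at least 100 internal ones per condition. Include primary macrophages if the notebook used them.

If a gap between cell types remains, bright cytosolic ubiquitin staining could be hiding coats in your line. This varies between labs and is unconfirmed for BCG, so first compare the cytosol at identical, unsaturated settings. Only if yours is bright enough to obscure a coat, stain phagosomes from a postnuclear supernatant of each cell type and see whether the gap closes.

If the positive control works, coats stand out clearly and you still get 10% in three independent experiments, use that as your baseline and move on.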